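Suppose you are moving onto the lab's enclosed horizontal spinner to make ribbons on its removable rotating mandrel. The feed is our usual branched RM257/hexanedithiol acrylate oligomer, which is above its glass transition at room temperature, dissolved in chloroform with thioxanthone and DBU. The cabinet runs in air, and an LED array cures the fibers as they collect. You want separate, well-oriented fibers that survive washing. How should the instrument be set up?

1. Aim an infrared lamp at the mandrel and bring its surface to about 50 °C. Leaving it cool may seem to protect soft fibers from merging and relaxing, but warming gives this feed both cleaner fibers and better mesogen alignment.
2. Measure the surface itself, because the cabinet air can be much cooler.
3. Begin with 365 nm light at 0.4 W/cm², 20 kV, 1 mL/h and a 20 cm gap, which are workable values for this feed.
4. Collect a second ribbon from the same solution with the infrared lamp off and the mandrel cool. Change nothing else, so that any difference reflects the heating.
5. Wash both ribbons in dichloromethane, so that you judge only the cured network.
6. Use electron microscopy for shape and polarized microscopy for orientation, as neither guarantees the other.
7. If both ribbons are poor, revisit initiator, UV exposure and crosslink density, since warmth does not replace adequate crosslinking. If the warmed one is worse, turn the heat down. Otherwise, log the warmed settings as the instrument default.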